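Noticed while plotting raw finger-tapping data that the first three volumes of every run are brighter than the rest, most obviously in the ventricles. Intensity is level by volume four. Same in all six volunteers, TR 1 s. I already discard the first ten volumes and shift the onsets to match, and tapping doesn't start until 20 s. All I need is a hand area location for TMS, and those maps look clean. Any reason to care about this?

No, this is the normal approach to T1 steady state. The first volume is acquired with fully relaxed magnetization, and the signal falls over the next few excitations until recovery balances saturation. CSF has the longest T1, so the ventricles show it most, and settling by volume four is unremarkable at a TR of 1 s.

Discarding ten volumes removes it with room to spare, and you still have 10 s of baseline before tapping starts. Your onsets are already shifted, so go ahead and use the maps for TMS targeting.

Do keep the raw first volume. It often has better tissue contrast than the rest, which can help if you ever have trouble registering the EPI to the anatomical scan for neuronavigation.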